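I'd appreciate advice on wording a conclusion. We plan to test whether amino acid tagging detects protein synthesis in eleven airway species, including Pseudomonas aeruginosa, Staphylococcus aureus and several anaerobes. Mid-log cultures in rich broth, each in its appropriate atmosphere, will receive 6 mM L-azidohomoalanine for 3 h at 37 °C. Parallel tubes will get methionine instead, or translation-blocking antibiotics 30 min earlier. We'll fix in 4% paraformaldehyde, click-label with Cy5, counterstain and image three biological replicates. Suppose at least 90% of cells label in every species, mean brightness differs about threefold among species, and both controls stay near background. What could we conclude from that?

Cy5 fluorescence reports dye retained in a fixed cell. That could reflect azide in new protein, but also dye sticking to the envelope, reaction with thiols or trapped free analogue. Sticking and side reactions would make the methionine controls bright, while free analogue would appear in the antibiotic-treated cells. If there were no translation-dependent incorporation, the test cells would resemble one or both controls. With both near background, these alternatives cannot explain the signal.

The analogue might also impair proteins and slow some species over three hours. To undermine detection, however, it would have to stop translation before measurable label accumulated, and labelling of at least 90% of cells shows that it did not. Milder toxicity could alter brightness, but could not create a false antibiotic-sensitive signal. Growth curves would be needed only to claim that labelling leaves the cells unperturbed.

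The remaining risk is overinterpreting brightness. Cell size, protein methionine content, analogue uptake, competition from methionine in the broth and dye access all vary among species, and together could readily produce a threefold range. That range therefore cannot rank translation rates, but it does not weaken detection when even the dimmest species is clearly above its controls.

The results would support the intended conclusion, which could read: "L-azidohomoalanine tagging detected protein synthesis in all eleven airway species tested during mid-log growth in rich broth under their appropriate atmospheres. At least 90% of cells of each species were labelled, and labelling required both the analogue and active translation. Mean fluorescence varied about threefold among species, which may reflect differences in incorporation and detection as well as in protein synthesis." Sensitivity in slowly growing cells or airway specimens would be a separate question.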